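An environmental chemist who knows that copper powder destroys certain pesticides will naturally expect copper granules to do so too. Yet coarse, acid-activated, well-rinsed granules, used to strip sulfur from extracts, preserve those pesticides well in solvent, probably because they expose less surface. The warning makes granules sound like powder. Any expectation can mislead like this when we change a property on which it depends.

Now let's take a question about sample size.

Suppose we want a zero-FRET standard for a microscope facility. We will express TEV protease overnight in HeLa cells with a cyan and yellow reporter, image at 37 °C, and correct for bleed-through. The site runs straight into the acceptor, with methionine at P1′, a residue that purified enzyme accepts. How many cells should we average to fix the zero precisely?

Before counting cells, ask where our confidence in that zero comes from. It comes from enzyme in a tube, which is our powder, while the reporter in a cell is our granule. Once again we expect too much reaction. The chemist gets a pleasant surprise, but we need the reaction to finish. Our standard would retain most of its FRET, and averaging more cells would only make the wrong zero more precise.

Overnight co-expression can leave over half of the molecules uncut when the site borders a folded domain, probably because the domain obstructs the enzyme. With methionine after the cut, expect roughly nine tenths to survive. So rebuild first, with glycine at P1′ and about ten residues of charged spacer ahead of the acceptor. Look for FRET near zero at a modest protease dose, little scatter, and a calibrated donor-to-acceptor ratio near one. Then use that construct's cell-to-cell variation to choose your sample size.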